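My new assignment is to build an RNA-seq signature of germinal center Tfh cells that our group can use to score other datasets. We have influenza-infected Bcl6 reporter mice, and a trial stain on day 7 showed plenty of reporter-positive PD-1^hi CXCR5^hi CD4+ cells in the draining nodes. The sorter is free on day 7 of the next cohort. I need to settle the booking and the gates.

That booking would probably give me a signature of cells that precede germinal centers, and every later score would inherit the mistake. Early occupants of this gate express Bcl6, but only about as much as PD-1+ CXCR5+ intermediate cells. Mature occupants express far more.

I'll book around day 14, confirm germinal center B cells in an aliquot, and image companion nodes. I'll collect the high gate only if its mean reporter intensity clearly surpasses the intermediate gate's. Published results disagree somewhat, so I'll compare both days before paying for libraries.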